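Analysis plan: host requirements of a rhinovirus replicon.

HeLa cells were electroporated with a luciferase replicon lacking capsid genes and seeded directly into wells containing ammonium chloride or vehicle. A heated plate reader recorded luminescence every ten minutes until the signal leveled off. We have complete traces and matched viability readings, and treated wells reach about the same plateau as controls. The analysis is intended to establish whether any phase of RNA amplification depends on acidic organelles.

Although the plate was read many times, dosing began only once. Every treated trace therefore describes cells that reached amplification already exposed. Such cells may perform normally even where the same dose, arriving during exponential growth, would inhibit strongly.

The primary variable will accordingly be the time of first exposure. Using the control traces, we will schedule additions to separate wells at seeding, before the rise, at its midpoint, at its end and on the plateau. Around the rise, gaps will be shorter than a sixth of the time to plateau. Each addition will have a matched vehicle control.

We will plot log10(treated/control) at a common endpoint against addition time, for both luminescence and RNA, since luciferase also reflects translation. RNA sampled at addition will distinguish arrest from loss. We will measure organelle pH under early and late dosing and repeat the series with bafilomycin.

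Whether replicons show this schedule dependence is uncertain. We will report independence from acidity only if all start times are without effect and neutralization is verified.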